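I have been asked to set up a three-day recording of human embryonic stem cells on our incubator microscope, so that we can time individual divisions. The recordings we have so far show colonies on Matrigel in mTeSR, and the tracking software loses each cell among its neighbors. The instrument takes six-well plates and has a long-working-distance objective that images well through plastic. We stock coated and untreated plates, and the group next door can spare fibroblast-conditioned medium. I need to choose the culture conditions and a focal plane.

I need cells that stick to the plate and stay apart. Y-27632 should help, because ROCK keeps myosin II active and the junctions depend on that activity. Simply adding the usual 10 µM is unlikely to be enough, though, since colonies persist on Matrigel at that dose. Changing to untreated plastic while keeping mTeSR would leave the cells unattached.

So I have to choose all three together: untreated polystyrene, fibroblast-conditioned medium and continuous 10 µM Y-27632. In that combination the cells should attach and self-renew mostly as separate cells.

I will dissociate with trypsin-EDTA and seed 10,000 cells/cm², or about 96,000 per well. Every feed gets inhibitor. I will focus on the well floor and record from day 1 to day 4, finishing before small clusters appear around day 5. Doubling should take a little over 30 hours, slightly longer than on Matrigel, so my timings will describe this condition only.

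The evidence comes from one laboratory. I will first try one plate with our line, checking attachment, Oct3/4, Nanog and the loss of E-cadherin lines between cells.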